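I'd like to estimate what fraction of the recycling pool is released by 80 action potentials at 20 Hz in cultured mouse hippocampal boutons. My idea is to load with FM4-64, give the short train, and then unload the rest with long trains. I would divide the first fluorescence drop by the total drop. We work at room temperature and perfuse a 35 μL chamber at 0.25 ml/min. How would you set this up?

Your ratio counts a fused vesicle only if its dye actually leaves, so saline alone may make the fraction too small. In these conditions FM4-64 unloads faster with the scavenger Captisol. That is a qualitative observation, and it varies from lab to lab, so verify it before collecting your estimates.

Load coverslips with either 15 μM FM4-64 or 100 μM FM2-10, a dye that departs membranes much more easily and needs its own filters. Run each with and without 1 mM Captisol, supplied from the wash through the last train. Alternate among the four conditions and compare fractional loss per second at 20 Hz.

An FM2-10 advantage that survives Captisol calls for better clearance. Acceleration of both dyes calls for a separate release assay, such as pHluorin. Agreement across all four lets you skip the scavenger. If Captisol closes the gap without altering FM2-10, keep it flowing for both the short and the exhaustive trains, and take your ratio from those runs.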